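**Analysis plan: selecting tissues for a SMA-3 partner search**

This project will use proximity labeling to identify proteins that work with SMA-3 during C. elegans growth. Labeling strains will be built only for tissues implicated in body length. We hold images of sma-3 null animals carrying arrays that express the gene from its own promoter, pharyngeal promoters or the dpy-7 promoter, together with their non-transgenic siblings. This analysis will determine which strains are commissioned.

**Additional lines.** The existing panel cannot exclude the hypodermis. Collagen promoters such as dpy-7 and rol-6 may yield no Smad rescue despite functioning in that tissue, so ranking single drivers could misdirect the entire search. We will add elt-3 as the primary hypodermal driver. We will also pair each hypodermal construct with the pharyngeal drivers, holding cassette and allele constant.

**Outcome.** Gain will be 100 × (mean transgenic length / mean sibling length − 1), calculated separately for several lines per condition. Animals raised at 20°C will be imaged 96 hours after egg laying and again near 120 hours, when all are laying. The later value will govern decisions, because faster maturation exaggerates early rescue.

**Decision rule.** The hypodermis will qualify if elt-3 gives reproducible gain, even well below the native-promoter level, or if either hypodermal construct improves on pharyngeal expression alone. Pharyngeal drivers will be checked for hypodermal leakage before the pharynx qualifies.

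**Uncertainty.** Reports on these promoters conflict. We will compare elt-3 directly with dpy-7 before choosing a driver for the labeling fusion.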